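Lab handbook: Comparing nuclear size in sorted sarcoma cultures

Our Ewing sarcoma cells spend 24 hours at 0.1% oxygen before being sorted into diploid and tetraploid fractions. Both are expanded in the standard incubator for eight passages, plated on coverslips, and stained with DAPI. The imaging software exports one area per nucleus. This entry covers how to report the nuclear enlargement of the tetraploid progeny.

Use never-hypoxic diploids at the same passage as your reference. Exposed diploids can develop enlarged nuclei during expansion, so dividing by their median may hide most of the effect.

1. Sort both fractions from an unexposed flask too, because sorting does not erase exposure. In every sort, use a cell cycle reporter, since diploid G2/M and tetraploid G1 cells contain equal DNA.
2. Image all four fractions and the parental line after sorting, every few passages, and at use. This reveals which cultures move and whether the reference holds steady.
3. Calculate log2(area / reference median) for each nucleus, so that all groups share a baseline. Doubled volume at constant shape gives about 1.6 times the area.
4. Choose common bins from the pooled values, because either exposed fraction may contain large nuclei. Report median ratios and proportions above the reference's 95th percentile.
5. Confirm ploidy by DNA cytometry, check initial purity, and repeat the sort independently, because contaminating tetraploids could overgrow a diploid culture.

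Evidence for this drift is limited to nuclear size in one line, so let step 2 establish whether ours does it.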